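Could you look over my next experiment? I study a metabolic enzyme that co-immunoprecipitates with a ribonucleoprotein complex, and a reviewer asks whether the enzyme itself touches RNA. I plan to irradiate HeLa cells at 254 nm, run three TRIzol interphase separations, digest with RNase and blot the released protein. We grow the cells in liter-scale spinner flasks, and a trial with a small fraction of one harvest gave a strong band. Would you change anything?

Keep your UV protocol. Its low crosslinking efficiency becomes a problem when cells are scarce or a second enrichment follows, and in those discovery experiments 0.1% formaldehyde recovers much more protein. You have liters of culture and an easily detected band, so you have no shortage to fix. Formaldehyde could also retain your enzyme through its protein partners, leaving the reviewer's question unanswered.

Wash the cells, spread them thinly in cold PBS, and deliver 400 mJ/cm². Carry out your three separations, precipitate and resuspend the interphase, and divide it into RNase-treated and mock-treated halves. Separate both again and precipitate the organic phases. Process unirradiated cells alongside them.

Load equal fractions, and probe for your enzyme, hnRNP C as a known binder, and actin and histone H3 as non-binders. Repeat with independent harvests. If the enzyme's recovery depends on both irradiation and RNase, and the non-binders are absent, you have good evidence of direct contact. If it appears equally without irradiation, this assay has not settled the matter.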